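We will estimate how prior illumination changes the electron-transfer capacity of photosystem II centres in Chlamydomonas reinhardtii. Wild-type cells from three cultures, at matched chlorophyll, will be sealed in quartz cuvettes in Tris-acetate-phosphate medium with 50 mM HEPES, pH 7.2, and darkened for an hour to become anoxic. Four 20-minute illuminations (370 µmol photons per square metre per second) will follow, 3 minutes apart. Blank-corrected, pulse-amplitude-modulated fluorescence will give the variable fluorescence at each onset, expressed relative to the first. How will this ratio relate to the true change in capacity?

Variable fluorescence depends on antenna size as well as photosystem II function. An hour of dark anoxia reduces plastoquinone and drives Chlamydomonas into state 2, lowering maximal fluorescence substantially. Twenty minutes of light will generate oxygen and return antennae towards photosystem II, and 3 dark minutes will not restore anoxia or state 2. Later readings will therefore be divided by an unusually low first value.

We will track state changes with 77 K emission spectra and repeat the measurement in the state-1-locked stt7 mutant. The wild-type ratio will overestimate the capacity remaining, understating any loss, and may exceed one even if capacity has fallen.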